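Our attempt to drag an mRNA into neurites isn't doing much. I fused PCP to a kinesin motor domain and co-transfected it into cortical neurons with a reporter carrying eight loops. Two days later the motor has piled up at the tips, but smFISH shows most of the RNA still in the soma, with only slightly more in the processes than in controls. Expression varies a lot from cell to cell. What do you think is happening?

Most likely the motor is running to the tips without its cargo. A truncated, constitutively active kinesin heads out as soon as it is made and has no good way back, so little PCP remains in the soma to meet newly exported RNA. The pile at the tips shows that the motor works, but says nothing about binding. Variable co-transfection makes this worse, because cells with lots of reporter overwhelm whatever motor is left.

The next possibility is poor attachment. Despite its nanomolar affinity in vitro, PCP can leave a loop within seconds in cells, though the timing may differ for your fusion in neurons. A long trip would then need continual rebinding, which is hard with little free motor around. PCP must also dimerise to bind, and the fusion may hinder it, or the loops may be damaged or mismatched. Confirm that they are intact PP7 loops in the 3′ UTR, and that the fusion carries no leftover nuclear localisation signal. Less likely, RNA arrives but decays there, leaving you mostly seeing young transcripts in the soma.

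Start with the slides you have. Plot the neurite fraction of RNA against total RNA and motor level for each cell, and score the axon tips separately, since kinesin-1 motor domains strongly favour the axon and averaging all processes can hide an effect. Success in cells with little reporter points to a supply problem. Then co-express the reporter with PCP on a mitochondrial anchor. If the RNA follows, the loops can bind, and the problem is the motor's supply or grip.

For the next attempt, I'd make the coupling inducible. Fuse tandem PCP to FRB and a dimeric motor to FKBP, let PCP accumulate, then add about 100 to 500 nM rapalog and fix at 30 minutes, two hours and four hours. Express the motor only overnight, or induce it shortly beforehand, so that some remains in the soma. Use a weak promoter for the reporter, and go to 24 loops so that other motors are more likely to be holding on when one lets go. Include loopless and no-rapalog controls.

If you simply need the RNA in neurites, a natural localising 3′ UTR, such as that of Camk2a for dendrites, is a simpler fallback, though the enrichment will be more modest.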